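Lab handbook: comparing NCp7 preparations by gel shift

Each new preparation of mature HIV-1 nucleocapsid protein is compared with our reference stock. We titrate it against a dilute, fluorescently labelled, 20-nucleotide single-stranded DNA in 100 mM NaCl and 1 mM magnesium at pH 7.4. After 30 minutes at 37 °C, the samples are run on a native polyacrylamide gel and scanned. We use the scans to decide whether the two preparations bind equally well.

Score the retarded DNA as bound and the DNA at the control position as free, as in any ordinary gel shift.

1. Confirm which probe was used, because this determines how the lanes are read. On dilute single-stranded circles thousands of nucleotides long, with magnesium present, near-saturating NCp7 draws the loose coil together so tightly that the complex outruns free DNA. Our probe has only 20 nucleotides and no large coil to collapse. Binding adds mass and cancels negative charge, so the complex runs more slowly.

2. Locate free probe in the lane without protein. Note any minor bands there, so that impurities are not later counted as complexes.

3. Draw one box around the free band and another over the retarded region in every lane, and subtract local background. Include signal trailing between the two in the retarded box, since complexes can come apart during the run. Use the same boundaries for both preparations.

4. Calculate the fraction bound as retarded signal divided by the sum of retarded and free signal. Taking a ratio within each lane corrects for small loading differences.

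5. Record any signal in the wells separately. It may be aggregated material, so lanes dominated by it should be left out of the comparison.

6. Plot fraction bound against protein concentration, and read off the concentration that shifts half the probe. Make sure the series reaches a plateau, because a partial curve gives a poorly defined midpoint. Report this as an apparent value for these conditions.

7. Repeat both titrations side by side from fresh dilutions. Accept the new preparation if its midpoint and plateau agree with the reference within the scatter of the repeats. If they disagree, recheck the protein concentration first, since an error there displaces the entire curve.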